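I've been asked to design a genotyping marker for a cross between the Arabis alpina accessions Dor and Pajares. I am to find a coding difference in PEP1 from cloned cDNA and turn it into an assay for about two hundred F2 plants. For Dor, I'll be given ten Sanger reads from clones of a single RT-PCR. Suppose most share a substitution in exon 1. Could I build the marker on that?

The substitution would be in exon 1, and Dor has two of those. Both splice onto the same downstream exons, and swapping the forward primer reverses which dominates the clones. My ten reads could therefore mostly describe one copy. If the other carries the Pajares base and my assay amplifies both, a Dor homozygote would look heterozygous. Asking for more reads from that PCR won't tell me what I need.

I'll take the original cDNA and reverse primer and run two forward primers in separate tubes, trying the new one just before the start codon. I'll read both products directly, backwards from a shared exon over the first codons. Where they disagree or the peaks overlap, I'll clone both, keep separate counts and save any clone with an unusual UTR.

Next I'll sequence Dor's locus, going about 10 kb upstream, so I can place each variant on its copy. I'll order marker primers only then, for a difference between the parents that lies in single-copy sequence.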